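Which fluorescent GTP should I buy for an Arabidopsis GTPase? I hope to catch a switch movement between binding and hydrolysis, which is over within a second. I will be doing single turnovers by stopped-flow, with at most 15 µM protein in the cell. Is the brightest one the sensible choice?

Choose by how tightly the labeled GDP binds. Released product dims, and that can cancel the small rise from your switch movement, however bright the dye. Measure each diphosphate's Kd as koff/kon and aim well below 15 µM. Occupancy is about [E]/([E] + Kd), so 1.5 µM keeps around 90% bound. The triphosphate must still bind quickly and be cleaved.

If the movement limits hydrolysis, the two will have identical rates. Try GTPγS bearing the same dye, and verify that it remains uncleaved. A slow rise that survives suggests the movement comes first.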